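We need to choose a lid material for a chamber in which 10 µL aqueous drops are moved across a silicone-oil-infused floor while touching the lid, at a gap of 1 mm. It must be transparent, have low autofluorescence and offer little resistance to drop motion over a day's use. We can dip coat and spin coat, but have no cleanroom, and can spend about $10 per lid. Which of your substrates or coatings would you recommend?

I'd use borosilicate glass with a grafted silicone (PDMS) layer, topped with the same oil as your floor. It is clear, barely fluoresces and should fit your budget. The grafted layer holds the oil and stays fairly slippery where it thins. Don't count on floor oil to lubricate plain silanized glass: it can creep over the drop and form a ridge that pins the edge.

Clean the glass (plasma if available), cover it with 100 to 350 cSt silicone oil and bake at 150 °C overnight. Rinse with toluene, then isopropanol, and spin on your floor oil, starting at 2,000 rpm for 60 seconds.

There are two good alternatives:

- Omit the final oil if it disturbs imaging, accepting more pinning. Test this against the oiled floor, since a ridge might form here too.
- Graft onto fused silica for UV excitation, though it may exceed $10.

Check that a 10 µL drop of your actual liquid slides below about 5° tilt, before and after a day's use. Make spares, since proteins can foul the surface.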